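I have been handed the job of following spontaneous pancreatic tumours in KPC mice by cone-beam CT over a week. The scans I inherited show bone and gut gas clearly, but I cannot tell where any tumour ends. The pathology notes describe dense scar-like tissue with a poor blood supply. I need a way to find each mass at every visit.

My instinct is that a liver agent would leave these tumours dark, but that confuses slow delivery with no uptake. Fenestra LC does collect in them, given time. I will inject the supplier's dose intravenously and image 24 hours later, expecting an uneven mass whose brightest parts rival liver. Its dull parts belong in my outline too. That injection may cover the week, since the edge can still show on day six, so I will check before topping up. The evidence is modest, so I will first compare a few known tumours with ultrasound.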